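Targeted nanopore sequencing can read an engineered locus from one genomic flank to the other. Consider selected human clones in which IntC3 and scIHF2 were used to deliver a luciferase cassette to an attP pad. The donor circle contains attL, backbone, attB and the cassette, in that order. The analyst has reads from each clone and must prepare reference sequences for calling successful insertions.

Build the primary reference by opening the donor at attL: left flank, attP, backbone, attB, cassette, attL, right flank. IntC3 prefers attL to the natural partner attB and inserts the plasmid whole. Against a conventional attB reference, such an insertion would look rearranged and might be discarded. Also supply references for attB entry, a backbone-free insertion and the empty pad, then assign clones using reads that span both junctions. Support for this preference is narrow, so let those reads establish the route at your own locus.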